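Pulsed-field gels are used to count large bacterial plasmids. Circular ones stay in the well until a nuclease opens them, whereupon they may join a linear plasmid of similar size, making two look like one. Any method that sorts on a single property can merge distinct molecules in this way.

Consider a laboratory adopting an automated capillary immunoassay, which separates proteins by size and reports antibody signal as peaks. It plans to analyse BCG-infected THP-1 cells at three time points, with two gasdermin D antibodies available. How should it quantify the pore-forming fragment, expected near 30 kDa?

The capillary also sorts by size alone, so one peak, like one plasmid band, could contain two species. Integrating it would then exaggerate the active fragment.

On conventional blots, mycobacteria-infected THP-1 cells can show two bands at 30–32 kDa. Only the upper matches the pore-forming fragment, and two different antibodies recognise both, so they cannot act like plasmid-specific probes. Whether the capillary separates the pair must be tested. Prepare a THP-1 reference with 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes. Run reference and samples on both the instrument and a well-resolved 12% gel. Integrate only the peak matching the reference, and if the capillary merges a doublet, quantify the co-migrating gel band instead.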